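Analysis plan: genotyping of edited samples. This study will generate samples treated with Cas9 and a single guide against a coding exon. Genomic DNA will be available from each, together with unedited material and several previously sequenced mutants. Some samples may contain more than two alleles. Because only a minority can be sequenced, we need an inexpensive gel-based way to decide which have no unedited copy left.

We will use nested PCR with a wild-type-specific primer, after testing both annealing temperature and magnesium on known mutants. At the standard 1.5 mM MgCl₂, Taq can amplify small-indel alleles, making fully edited samples appear to retain wild type. Labs report mixed results, particularly on whether heat alone prevents this, so our controls will decide.

1. We will amplify 400–500 bp around the cut under standard conditions. Samples without product will remain unscored, since failure and large deletions look alike.
2. A 20-base inner primer will follow the protospacer, ending just before the PAM or on its first base. Its partner, of similar Tm, will lie 150–200 bp downstream.
3. Wild type and mutants, including one-base indels, will undergo an annealing gradient in ordinary master mix for 16–30 cycles, covering 62–65 °C and Tm +4 °C.
4. In parallel, we will test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Each 25 µl will contain 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Carryover and dNTPs will stay constant because dNTPs bind magnesium.
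5. Titration cycling will be 95 °C for 1 minute, then 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds and 72 °C for 40 seconds.
6. We will accept conditions where wild type amplifies in three repeats and mutants stay blank. For magnesium, this should be just above wild-type dropout, probably 0.8–1.0 mM.
7. Dilutions of wild type into mutant template will establish sensitivity, which can reach about 1% with low magnesium.
8. Samples will run under standard and selective conditions beside wild-type controls. Those with an outer product but no selective band will be sequenced, since in-frame indels may preserve function.

The screen covers indels touching the five bases before the PAM. More distant edits may read as wild type.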